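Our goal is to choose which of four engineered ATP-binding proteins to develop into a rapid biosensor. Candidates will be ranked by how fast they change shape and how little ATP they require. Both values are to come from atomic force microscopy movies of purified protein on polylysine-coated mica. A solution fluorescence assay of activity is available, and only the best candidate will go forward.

Ranking will wait until the mounting has been checked, since a delay caused by the preparation could eliminate a good candidate. The ATP-gated channel rat P2X4 can need minutes and high doses on polylysine, yet responds in seconds on KCl-treated uncoated mica at pH 7.4 with caged ATP. The contributions of surface, pH and delivery are unresolved. For our proteins, a slowdown is only a possibility, and uncoated mica is unproven.

One batch of each candidate will be imaged on both coated and uncoated mica. Buffer, ATP dose, delivery and scan settings will be identical within each pair, because any mismatch would confound the comparison. Both surfaces will have ATP-free controls, and both will be assessed against the fluorescence assay.

Where only the coated sample lags, we will reduce or replace the coating and measure again. Where both lag, we will review pH, delivery and protein activity before trying a bilayer support. Polylysine data will be retained for candidates with normal kinetics and dose response on it. We will select the sensor using only measurements that pass this check.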